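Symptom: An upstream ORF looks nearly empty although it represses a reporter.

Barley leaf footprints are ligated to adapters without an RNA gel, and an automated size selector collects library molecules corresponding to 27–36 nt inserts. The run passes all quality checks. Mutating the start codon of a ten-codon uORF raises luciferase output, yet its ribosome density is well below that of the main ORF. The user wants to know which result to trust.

Possible cause: The instrument discards short inserts just as a narrow gel slice does. With or without cycloheximide, ribosomes whose A-site is unfilled protect only about 21–25 nt. Such fragments can cluster near starts, and one lab's data also place them at stops and in leaders. Losing them probably penalizes a tiny uORF more than a long ORF.

Fix: Reset the collection window to inserts of about 20–38 nt, adding the adapter length, and rerun unselected library. Widen any software length filter too.

Check: The pattern is not consistent across labs, and short reads, usually minor, can make up half. Verify that yours are periodic and, at stops, share the long reads' 5′ ends while ending about 8–12 nt earlier. Normalize the classes separately to see where short reads are enriched. Then calculate the per-codon uORF-to-main-ORF ratio from each class and from both together.

If little changes: The bias may simply be small, and both results may be right. Look for queued ribosomes in a separate, mildly digested 50–75 nt disome library.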